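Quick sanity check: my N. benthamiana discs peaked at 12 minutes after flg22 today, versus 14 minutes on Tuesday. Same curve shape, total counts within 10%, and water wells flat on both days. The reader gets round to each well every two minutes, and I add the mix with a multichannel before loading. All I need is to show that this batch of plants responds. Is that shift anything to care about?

No, that shift is nothing to care about. Two minutes is a single read interval, so a peak near 13 minutes could land on either reading, and a small difference in loading time or room temperature could move it that far too. Both times are normal for flg22 in N. benthamiana.

With matching curve shapes, totals within 10% and flat water controls on two separate days, you've shown that this batch responds, and there's no need for another run. Plot each day's mean trace with its error and water control, report total counts over the same time window, and describe the peak as 12 to 14 minutes. Go ahead and use the plants.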